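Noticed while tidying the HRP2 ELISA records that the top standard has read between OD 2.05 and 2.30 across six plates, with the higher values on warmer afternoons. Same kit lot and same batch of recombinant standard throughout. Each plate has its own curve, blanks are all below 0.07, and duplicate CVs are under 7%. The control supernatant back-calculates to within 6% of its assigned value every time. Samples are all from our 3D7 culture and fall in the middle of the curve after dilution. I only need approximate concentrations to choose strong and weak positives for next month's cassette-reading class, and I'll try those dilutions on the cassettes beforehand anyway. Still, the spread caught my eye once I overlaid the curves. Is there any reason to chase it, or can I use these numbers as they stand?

You can use the numbers as they stand. A top standard between 2.05 and 2.30 is ordinary plate-to-plate variation, and colour develops faster in a warm room. Each plate's own curve corrects for that, as your control coming back within 6% shows. Go ahead and pick your strong and weak dilutions, and let your planned cassette check settle how faint the weak one should be.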